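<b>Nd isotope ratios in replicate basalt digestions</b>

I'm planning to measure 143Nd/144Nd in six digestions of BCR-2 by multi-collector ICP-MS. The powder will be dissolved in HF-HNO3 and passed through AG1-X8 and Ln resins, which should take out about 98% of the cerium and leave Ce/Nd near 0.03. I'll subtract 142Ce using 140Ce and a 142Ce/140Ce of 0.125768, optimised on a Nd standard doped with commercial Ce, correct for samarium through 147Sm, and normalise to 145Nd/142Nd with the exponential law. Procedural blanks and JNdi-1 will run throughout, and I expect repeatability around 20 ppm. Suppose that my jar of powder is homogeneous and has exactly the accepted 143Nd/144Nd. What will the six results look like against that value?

What differs between my samples and the doped standard is the history of their cerium. The commercial Ce went straight into the standard, whereas mine is a 2% remnant from a column, and such a tail can be isotopically fractionated. Any mismatch with 0.125768 would enter my normalising ratio through 142Nd, and neither clean JNdi-1 nor blanks would reveal it.

How much would that matter? At Ce/Nd of 0.03, with 142Ce about 11% of cerium and 142Nd about 27% of neodymium, the interference is about 1.2% of the 142Nd signal. A one per mil error in 142Ce/140Ce therefore shifts 145Nd/142Nd by about 12 ppm. Since 143Nd/144Nd spans one mass unit and the normalising pair spans three, only a third carries through, or about 4 ppm.

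I would need a mismatch near five per mil just to equal my repeatability, and about two per mil to equal the standard error of six results. For an element as heavy as cerium on a short column, my rough expectation is tenths of a per mil to around one per mil, even in a tail. The error does not cancel, but it should amount to a few ppm at most. Fractionation of the neodymium itself is largely removed by internal normalisation.

I expect the six results, referenced to JNdi-1 as usual, to cluster around the accepted value, near 0.51263, with scatter of about 20 ppm, or 0.00001, and no clearly resolvable offset.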